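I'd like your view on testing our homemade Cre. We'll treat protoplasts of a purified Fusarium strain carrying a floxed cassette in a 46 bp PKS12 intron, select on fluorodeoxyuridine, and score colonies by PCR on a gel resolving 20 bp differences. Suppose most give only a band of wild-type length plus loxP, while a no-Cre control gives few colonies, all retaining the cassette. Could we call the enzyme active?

Stray wild-type nuclei won't fool you, because your gel separates their product from the excised one.

You are leaving extra bases in a cramped element, and that can mislead whenever success is judged by recovered function. An intronic loxP can leave PKS12 excisants pale despite intact splice signals, perhaps through inefficient splicing, whereas a scar just upstream of the start codon can be almost innocuous. Experience varies between labs, so a colour assay would need checking against wild type.

Your score, however, comes from DNA length, and your selection depends on losing the marker. Neither requires PKS12 expression. The colonies may well look pale without changing the answer. So yes, that result would show active Cre. Keep this strain, and run the PCR and control as planned.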